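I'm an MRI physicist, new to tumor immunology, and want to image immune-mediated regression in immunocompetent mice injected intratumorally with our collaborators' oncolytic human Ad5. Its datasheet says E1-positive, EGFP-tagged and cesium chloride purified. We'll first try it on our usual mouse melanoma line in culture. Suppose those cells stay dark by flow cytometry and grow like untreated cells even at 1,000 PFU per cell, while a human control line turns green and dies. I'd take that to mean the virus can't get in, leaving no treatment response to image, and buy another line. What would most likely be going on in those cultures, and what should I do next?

The human control turning green and dying tells me the stock is active, and purification makes carried-over fluorescent protein an unlikely explanation. Poor entry is plausible, since some mouse melanomas have little of the Ad5 receptor CAR. Yet at 1,000 PFU per cell, I would expect even inefficient uptake to light up some cells if the reporter were constitutively expressed.

That condition matters. Reading green as entry comes from replication-defective vectors with a promoter such as CMV driving EGFP. This virus retains E1, and the description does not say what drives its reporter. In oncolytic constructs, EGFP can be coupled to late viral transcription, which depends on genome replication. Human Ad5 often enters mouse cells and makes early proteins but gives poor late expression and few progeny. Such cells could contain virus, stay dark and keep growing.

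My leading reading is therefore entry followed by an abortive infection. I hold that with moderate confidence, and would shift toward poor uptake if the construct map showed a constitutive promoter active in mouse cells. Buying another mouse line could easily reproduce the same species barrier.

Nor does survival in a dish exclude regression in an animal. Capsids, viral DNA and early proteins can provoke innate inflammation and T cell responses within an injected tumor without productive replication. The culture lacks the immune cells responsible for the very response to be imaged.

I would keep the line for now, ask the collaborators what drives EGFP, and measure spliced E1A RNA about a day after infection, alongside uninfected cells and the human control. Finding it would demonstrate entry and nuclear delivery. Then I would let a small intratumoral pilot of virus against vehicle decide whether there is regression to image before paying for a replacement.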